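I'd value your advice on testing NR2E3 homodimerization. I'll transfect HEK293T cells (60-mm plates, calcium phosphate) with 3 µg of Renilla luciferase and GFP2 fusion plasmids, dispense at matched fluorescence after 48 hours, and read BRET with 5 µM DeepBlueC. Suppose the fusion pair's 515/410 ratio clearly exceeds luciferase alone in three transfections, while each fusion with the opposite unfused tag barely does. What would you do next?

The 515/410 ratio responds to GFP2 lying within roughly 10 nm of an active luciferase, on top of the donor emission that spills into the green channel. Luciferase alone measures that spillover, so the excess indicates proximity. The question is whether NR2E3 molecules that never associated could give the same excess.

Overexpression could do this through chance encounters. However, with a Förster distance of roughly 7.5 nm, efficient transfer between randomly distributed molecules requires acceptor concentrations approaching millimolar. Even a generous rough estimate of 1–10 µM would give only about a percent of transfer or less. The unfused-tag controls also test this directly, because free GFP2 enters the nucleus and, at matched fluorescence, should give a substantial signal if crowding were responsible. Confining the fusion to the nucleus might raise its local concentration two- or threefold in these large-nucleated cells, which is unlikely to turn a barely detectable signal into a clear one. Without association, the fusion pair should look much like those controls.

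A narrower possibility is that NR2E3 molecules gather on neighbouring DNA sites or in aggregates without forming a specific dimer. This would require many of them to sit within nanometres of each other, so simply sharing chromatin is not enough. Dimerization is the likelier explanation for a nuclear receptor, although BRET cannot distinguish dimers from larger complexes.

The result therefore supports NR2E3 self-association in living cells, consistent with homodimerization, and the next step is to characterize it. Hold the donor constant and titrate the acceptor, expecting a saturating curve while free GFP2 gives a shallow line. Then compete with untagged NR2E3, and test mutations in the predicted ligand-binding-domain dimer interface alongside a DNA-binding mutant, confirming comparable expression and nuclear localization. Loss of BRET with the interface mutants would identify the contact responsible.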